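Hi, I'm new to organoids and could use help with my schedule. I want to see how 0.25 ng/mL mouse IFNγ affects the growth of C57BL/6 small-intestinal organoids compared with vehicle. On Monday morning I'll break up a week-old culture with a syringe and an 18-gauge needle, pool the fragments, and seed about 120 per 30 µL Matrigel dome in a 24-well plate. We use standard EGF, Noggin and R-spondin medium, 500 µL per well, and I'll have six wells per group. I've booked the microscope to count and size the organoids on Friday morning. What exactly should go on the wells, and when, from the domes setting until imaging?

The quantity sought is growth, so the schedule must limit other reasons for finding fewer or smaller organoids on Friday. Unequal seeding is one, but pooled fragments, mixed during dispensing and spread across six wells per group, should average that out. Depleted medium is another, but about 120 fragments in 500 µL is an ordinary load when fed every two days.

The stronger rival is failed recovery from passage. Needle-sheared fragments are open, injured pieces of epithelium that reseal over the following hours. IFNγ can promote epithelial cell death, so adding it as the domes set risks changing how many fragments establish. Friday's images could not separate that from an effect on growth, and vehicle wells would not help, because they never experience injury and cytokine together. The dose is low, but cannot be assumed harmless to fresh fragments.

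A day in ordinary medium lets both groups establish under identical conditions. Treatment from Tuesday morning still leaves 72 hours, covering the main period of expansion and budding. Loss of cytokine activity could conceal an effect, but the routine Thursday feed renews it, and IFNγ diffuses through Matrigel well enough that none is needed in the dome.

Each treated well requires only 125 pg, so the medium is made as a batch. For six wells, 3.5 µL of a 250 ng/mL working stock in 3.5 mL of complete medium gives 0.25 ng/mL. The control batch receives 3.5 µL of the same diluent.

On Monday, once the domes set, add 500 µL of warm EGF, Noggin and R-spondin medium alone to every well. On Tuesday morning, replace it with 500 µL of that medium containing freshly added 0.25 ng/mL IFNγ or vehicle. Repeat on Thursday morning and image on Friday, at 72 hours of treatment. Harm from Monday dosing is unproven, but plausible enough to justify the recovery day.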